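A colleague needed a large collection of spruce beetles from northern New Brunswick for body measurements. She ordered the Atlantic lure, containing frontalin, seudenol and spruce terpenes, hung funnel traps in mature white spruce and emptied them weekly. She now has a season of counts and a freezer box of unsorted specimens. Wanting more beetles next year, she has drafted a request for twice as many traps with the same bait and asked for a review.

She should reconsider the bait before buying traps. Despite its name, the Atlantic lure is a poor match for what eastern spruce beetles produce. The better candidate is MCOL, seudenol and spruce terpenes, without frontalin. She might expect roughly four to ten times the catch, whereas doubling the traps would at best about double it. I recommend these steps.

1. Start from local pheromone production profiles, published or newly measured, and make blends that match. Here that means dropping the best-known component. Simply choosing a frontalin lure that contains MCOL is unlikely to give the same benefit.
2. Compare the eastern blend with the commercial lures, keeping spruce terpenes constant. Include the eastern blend plus frontalin, because the benefit might come either from omitting frontalin or from pairing MCOL with seudenol.
3. Set out ten randomized complete blocks of twelve-unit funnel traps, at least 15 m apart, in visibly infested mature stands.
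4. Total each trap's catch by species and sex. When a collection is lost, remove that date from the whole block so that no lure is penalized.
5. Fit the Poisson mixed model count ~ lure + (1 | block) and check for overdispersion. Test lure by likelihood ratio, followed by Tukey-adjusted contrasts.
6. Divide the target count by catch per trap to get the number of traps. Budget on females, which may be only a quarter of the catch.
7. Identify every specimen before measuring it, since eastern larch beetle can be a substantial bycatch. Count the predator Thanasimus dubius too, expecting fewer with the eastern blend.

Support for this blend is limited to a little New Brunswick fieldwork, so her own comparison should set the budget. The best release rates remain unsettled, and frontalin has not been shown to repel the beetles.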